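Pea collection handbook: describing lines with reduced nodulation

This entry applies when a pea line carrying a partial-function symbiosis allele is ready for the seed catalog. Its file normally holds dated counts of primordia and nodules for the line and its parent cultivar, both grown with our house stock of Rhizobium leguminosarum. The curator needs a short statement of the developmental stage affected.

The house stock's compatibility with the cultivar is unrecorded. Poor partners can exaggerate early mutant delays despite normal parental timing. Evidence is limited to Medicago, so check in pea.

1. Rank strains by parental shoot dry weight under low nitrogen to find a highly compatible partner.
2. Inoculate both genotypes with that strain and the house stock separately, at equal density, because repeating one pairing cannot reveal partner effects.
3. Count primordia, white nodules and pink nodules over time to separate early from late defects.
4. Compare line with parent within each strain. Catalog shared defects under the allele, and mark changing ones as strain-dependent.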